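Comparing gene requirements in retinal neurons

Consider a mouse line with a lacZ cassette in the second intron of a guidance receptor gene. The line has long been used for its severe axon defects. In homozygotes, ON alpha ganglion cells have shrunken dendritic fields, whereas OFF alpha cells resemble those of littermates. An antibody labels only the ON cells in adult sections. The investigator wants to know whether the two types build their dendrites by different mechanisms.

The comparison must first be repeated in a verified germline deletion. An intronic trap leaves coding exons intact, and splicing around it may provide enough receptor for an entire cell type. Severe defects elsewhere show only that those processes are sensitive.

Choose a floxed allele whose recombination disrupts the coding sequence early, and cross carrier males to Sox2-Cre females. Backcross deletion carriers for about five generations, removing Cre, and then intercross them. With normal viability, 40 pups give about a 90% chance of at least six nulls and six wild types. Confirm protein loss by western blot with a validated antibody.

Measure both cell types in deletion and trap mice of matched age and background, keeping heterozygotes separate. An OFF defect in the deletion reveals a shared requirement. If the alleles agree for each readout, the trap is adequate. Leakage inferred from phenotypes remains tentative until correctly spliced transcript and full-length protein are assayed.

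The staining also needs rechecking, since adult sections can miss transient or dendritic protein. Image whole cells across development using a tagged allele.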